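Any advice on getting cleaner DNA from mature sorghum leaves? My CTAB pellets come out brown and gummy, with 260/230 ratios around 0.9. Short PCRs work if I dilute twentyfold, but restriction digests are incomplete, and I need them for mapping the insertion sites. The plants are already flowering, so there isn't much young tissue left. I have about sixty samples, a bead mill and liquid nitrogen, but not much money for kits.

Add a sorbitol wash before lysis and use high-salt CTAB. The brown is oxidised phenolics and the gum is polysaccharide, and both inhibit enzymes.

- Take 50 to 100 mg of the youngest blade or tiller, without midrib, and mill it frozen. Overloading undoes everything else, so pool preps if you need more.
- Wash the powder in 1.5 mL of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with 1% fresh mercaptoethanol. Spin at 5,000 g for five minutes, and repeat until the supernatant is no longer viscous.
- Lyse for 45 minutes at 65°C in 800 µL of 2% CTAB buffer with 2 M NaCl, 2% PVP and 1% mercaptoethanol.
- Extract twice with chloroform:isoamyl alcohol (24:1), treating with RNase A in between.
- Precipitate with 0.7 volumes of isopropanol for ten minutes at room temperature, since chilling brings down more gum. Spool the DNA if possible, and wash twice in 70% ethanol.

Try four samples first, aiming for a 260/230 above 1.8. Digest overnight in a generous volume with 5 to 10 units per µg, using an enzyme insensitive to CpG and CHG methylation.

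Existing preps may be rescued by adding NaCl to 2 M and reprecipitating with two volumes of ethanol. Save columns for the stubborn few.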